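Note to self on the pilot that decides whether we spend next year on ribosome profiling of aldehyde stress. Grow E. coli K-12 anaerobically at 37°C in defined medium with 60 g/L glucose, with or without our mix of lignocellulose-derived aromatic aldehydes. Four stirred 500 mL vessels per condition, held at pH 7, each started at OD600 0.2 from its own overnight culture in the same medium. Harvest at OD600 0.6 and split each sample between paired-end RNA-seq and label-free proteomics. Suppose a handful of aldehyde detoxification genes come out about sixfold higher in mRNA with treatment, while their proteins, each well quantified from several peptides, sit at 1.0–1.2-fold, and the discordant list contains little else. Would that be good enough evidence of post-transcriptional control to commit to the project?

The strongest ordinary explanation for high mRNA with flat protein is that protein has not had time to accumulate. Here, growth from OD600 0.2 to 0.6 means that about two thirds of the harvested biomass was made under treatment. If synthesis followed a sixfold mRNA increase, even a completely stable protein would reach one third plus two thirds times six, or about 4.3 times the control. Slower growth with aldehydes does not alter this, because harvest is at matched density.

The untested assumption in that estimate is that both inocula carry these proteins at the level of a growing control. A tripling is only 1.6 doublings, so the proteome still partly records the overnight culture, while the RNA records the last few minutes. A large inherited stock in the control would flatten the ratio with translation working normally, and a single early harvest cannot distinguish that from regulation.

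Nothing in the design reveals whether such a stock exists. Here the answer comes from limited experimental evidence rather than argument: untreated anaerobic E. coli can turn on aldehyde detoxification genes in stationary phase, sometimes beyond the level in treated cultures. Matching the preculture medium does not prevent this, and the discordant list need not be full of familiar stationary-phase proteins.

Further growth separates the explanations, because inherited excess halves with each doubling whereas ongoing regulation should persist. Eight doublings would reduce even a twentyfold starting level to about 7% above baseline.

The result would therefore not justify committing. The pilot should be repeated after eight doublings of exponential growth, maintained by serial dilution into each condition's fresh medium, with the same harvest at OD600 0.6. Ribosome profiling becomes worthwhile if the transcripts are still induced and the proteins still flat.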